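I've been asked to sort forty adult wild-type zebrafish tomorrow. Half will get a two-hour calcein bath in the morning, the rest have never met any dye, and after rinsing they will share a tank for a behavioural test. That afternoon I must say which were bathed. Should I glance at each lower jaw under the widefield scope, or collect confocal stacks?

I'd be trusting one dye to report on a region containing several tissues, and labels often mark more than their advertised target. Here I know of a second source. Calcein enters the dead caps of the jaw's breeding tubercles, whose signal can disappear within a day on shedding and return 7–14 days later, mimicking changes in mineralization.

But that misleads only if I credit the glow to bone, and my question is just whether the fish met calcein. A stained cap answers that truthfully. A bathed fish that sheds still has labelled bone, and an unbathed one has neither. Optical sections couldn't change a single assignment, so I'll use the widefield and score each whole jaw as labelled or unlabelled.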